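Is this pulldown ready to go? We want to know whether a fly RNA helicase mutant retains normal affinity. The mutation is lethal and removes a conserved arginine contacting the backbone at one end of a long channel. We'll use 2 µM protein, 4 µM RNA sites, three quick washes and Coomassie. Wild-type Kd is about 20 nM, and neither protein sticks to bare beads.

Most people would ask about background, but your proteins don't bind the beads.

I'd question certifying anything as normal from one very favourable condition. When a fraction of normal activity yields the whole signal, losses disappear. Brain tissue can stain almost normally for a receptor's RNA although many neurons lack the receptor, probably because expressing neighbours mask them.

Your band could flatter the mutant too. RNA is at 200 times Kd, so tenfold weaker binding still captures over 90% before washing, and you'd wrongly report normal affinity.

In UPF1, losing one conserved edge contact can harm cells yet scarcely change the band, probably owing to the other contacts and saturation. Results elsewhere are mixed, so check whether your helicase behaves that way. Add a gel shift with trace RNA and protein spanning roughly 1 nM to 2 µM, and base your affinity claim on the fitted curves.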